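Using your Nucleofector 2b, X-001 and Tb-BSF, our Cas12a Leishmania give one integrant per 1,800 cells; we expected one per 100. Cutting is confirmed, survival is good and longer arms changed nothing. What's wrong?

My best bet is the Tb-BSF. Your rate is normal for that buffer, even with good cutting. One per 100 generally also takes the Lonza Basic Parasite Nucleofector kit, which can give roughly 20-fold more on the same program, probably through better delivery. Longer arms add little once the site is cut.

Adopt the kit's reagent, cuvette and volume together, since it's unclear which matters most. Wash 10⁸ mid-log cells in Tb-BSF and resuspend in 100 µL of reagent. Add 10 µg each of clean linear donor and crRNA template in 20 µL of water total, and promptly pulse once with X-001. Recover in 20 to 50 mL and select after six hours. The gain is uncertain outside L. mexicana, so compare one cuvette against Tb-BSF by limiting dilution before appreciable growth.

If yield stays low, check delivery with a GFP plasmid and next-day flow cytometry, trying other programs and a donor titration. If delivery is good, plate dilutions in conditioned medium with and without drug, correct for plating efficiency, and try selecting at 24 hours, allowing for division. Use the lowest dose that kills the mock.

After that, check whether cutting occurs in most cells, since a bulk assay can hide a poorly expressing majority. If it doesn't, reclone the Cas12a line. Also confirm that the arms closely flank the cut and the donor lacks an intact target.

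At your present rate, 20 million cells still give about 11,000 integrants, so pooling Tb-BSF cuvettes is fine for small libraries. For large ones, use a few dense kit cuvettes.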